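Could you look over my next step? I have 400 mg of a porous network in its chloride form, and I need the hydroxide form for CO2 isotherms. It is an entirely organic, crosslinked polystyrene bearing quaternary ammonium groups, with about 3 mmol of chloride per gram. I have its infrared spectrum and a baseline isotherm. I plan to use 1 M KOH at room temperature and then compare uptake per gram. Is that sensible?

KOH is the standard reagent, and its weakness is that it can turn a framework's metal into metal hydroxide, adding dead weight. With Co2Cl2(bbta), it can yield significant Co(OH)2, probably by stripping cobalt from the linker. That material is better given three 24-hour soaks in fresh 1 M aqueous ammonia, at room temperature and 1 mL per mg. Experience differs among labs, so anyone making it should verify purity by diffraction and elemental analysis.

Your network, however, is entirely organic. It has no metal to lose, and ammonia's low hydroxide concentration would only make the exchange less efficient. Go ahead with KOH.

Stir the solid in 40 mL of fresh 1 M KOH for an hour, filter, and repeat. Continue until a sample of filtrate, acidified with nitric acid, stays clear with silver nitrate. Wash with CO2-free water until the washings are neutral, working under nitrogen to limit carbonate formation. Dry gently without heating, compare the infrared spectrum with your original, and collect your isotherms.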